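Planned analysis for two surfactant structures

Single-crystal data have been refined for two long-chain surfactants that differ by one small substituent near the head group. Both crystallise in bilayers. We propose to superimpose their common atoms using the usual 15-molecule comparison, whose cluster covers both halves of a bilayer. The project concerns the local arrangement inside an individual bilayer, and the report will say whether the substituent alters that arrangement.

We will use Mercury's default cluster as proposed. A claim that whole crystals are isostructural would require an XPac construct containing every molecule and a full overlay of 20 to 30, since identical bilayers can stack differently. Our question stops at the neighbours within one bilayer, which the default cluster already samples.

We will allow molecular differences, apply tolerances of 20% and 20°, and record the matched count and root-mean-square deviation. A complete match will be reported as conserved local bilayer packing.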